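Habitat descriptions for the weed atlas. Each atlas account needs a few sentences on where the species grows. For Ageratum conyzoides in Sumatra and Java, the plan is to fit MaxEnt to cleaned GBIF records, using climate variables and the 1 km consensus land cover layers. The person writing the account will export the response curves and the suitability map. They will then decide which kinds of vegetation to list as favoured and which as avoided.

A consensus score reflects agreement among source maps as well as actual cover, so a low score means either little cover or disagreement. For invasive herbs and shrubs in Southeast Asia, predicted suitability mostly falls as influential scores rise, across forest, herbaceous and cultivated classes. That pattern comes from inspecting curves and maps, without a statistical test.

1. Read the marginal curves, starting with classes above 5% permutation importance. Note whether contrasting classes all decline, because each curve alone would look like avoidance.
2. Exclude open water and map each pixel's maximum class score. This shows where no land class scores high and needs no new data.
3. Put that map beside predicted suitability and look for suitable sites with a low maximum. Judge by eye, since there is no fixed cutoff.
4. Describe any overlap without calling it classification error, because both maps come from the same layers.

If suitable sites concentrate at low maxima, leave out the favoured and avoided lists. Write that suitability for Ageratum is high where land cover is uncertain or mixed.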